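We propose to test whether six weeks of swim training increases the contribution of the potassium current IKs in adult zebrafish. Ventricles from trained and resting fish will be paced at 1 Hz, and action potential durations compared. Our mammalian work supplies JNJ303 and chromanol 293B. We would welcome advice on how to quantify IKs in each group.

My concern as reviewer is the transfer of inhibitors between systems. A compound's effect measures its target only if it leaves the other contributors alone. Bafilomycin illustrates the difficulty: given to block lysosomal digestion, it probably also stalls proteins in the Golgi, so their normal destination is misjudged. Here, training might alter some other drug-sensitive current, and you would announce an increase in IKs.

Please do not base the assay on JNJ303. It prolongs zebrafish action potentials by roughly 15% at 10 µM, but needs over 100 µM to half-block their Kv7.1/KCNE1 channels, so the prolongation is probably off-target.

Specify 100 µM chromanol with time-matched controls. In both groups, confirm that it extends the time between 25% and 80% repolarization, and that its effect increases after 30 minutes of IKr block with 10 µM E4031. JNJ303 does neither detectably. Attribute a training difference to IKs only if the response passes both checks.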